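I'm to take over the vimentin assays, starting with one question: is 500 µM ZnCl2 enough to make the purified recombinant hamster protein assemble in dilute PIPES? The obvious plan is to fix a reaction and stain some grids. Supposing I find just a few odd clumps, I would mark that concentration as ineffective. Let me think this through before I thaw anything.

A few clumps wouldn't justify that verdict. Zinc-treated vimentin looks scanty by negative-stain EM even though it associates reversibly and forms long, thick fibres on glass. I'll instead mix 5 µL each of 10 µM protein and 1 mM ZnCl2 on a slide, cover it, and view it unwashed by differential interference contrast after 15 minutes at room temperature. I'll also spin a one-hour reaction (100,000 g, 30 minutes, 4 °C) and compare pellet with supernatant. I'll score 500 µM on those two readouts.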